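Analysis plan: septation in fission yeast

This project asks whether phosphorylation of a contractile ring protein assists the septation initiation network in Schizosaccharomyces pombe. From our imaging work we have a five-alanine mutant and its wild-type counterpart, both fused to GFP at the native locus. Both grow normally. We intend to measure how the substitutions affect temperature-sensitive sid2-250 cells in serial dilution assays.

We will reconstruct the five-alanine allele without GFP and use that strain for the primary analysis. An added tag can determine the direction of a genetic interaction. In budding yeast, net1-6cdk relieves mitotic exit defects, yet reportedly aggravates them when fused to TEV-9Myc. Normal growth of our fusions says little about their behavior once Sid2 is weakened, and the wild-type fusion cannot expose a GFP effect confined to the mutant protein.

We will place ura4+ at the locus in a ura4 deletion background, using a diploid if necessary, and replace it with a GFP-free mutant fragment by counterselection on 5-FOA. Whole-gene sequencing must show five substitutions and the original stop codon. After crossing at permissive temperature, we will plate tenfold dilutions of several genotyped doubles alongside single-mutant siblings, below and above the sid2-250 limit.

The precedent is a single allele in another species, so GFP may prove harmless here. Comparing wild type and mutant, each with and without GFP, in sid2-250 cells will test that. Conclusions about the substitutions will rest on the untagged pair.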